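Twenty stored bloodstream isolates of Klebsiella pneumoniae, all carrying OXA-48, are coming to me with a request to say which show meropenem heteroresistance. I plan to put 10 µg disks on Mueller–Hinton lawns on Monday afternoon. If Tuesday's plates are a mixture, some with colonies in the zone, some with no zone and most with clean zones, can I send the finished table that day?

Only part of it can go. Diameters read at the standard time give valid susceptibility categories. Isolates without a zone are already resistant, and pure cultures with obvious in-zone colonies are already screen-positive. Neither needs more incubation.

The clean zones are my problem. OXA-48 producers can show nothing there at 20 hours and have colonies by 40, so those rows remain undetermined. I'll photograph them at 20 hours and continue at 37 °C to 40, together with a susceptible control. Growth within the control's zone would mean starting again.

Anything new is only presumptive. A clean control argues against the drug simply decaying, but I could still be seeing either a resistant subpopulation or ordinary survivors after the isolate's enzyme has used up the meropenem. Before claiming heteroresistance, I'd confirm the species and promptly check for minimum inhibitory concentrations clearly above the parent's. Unchanged values would mean writing "late growth" pending population analysis profiling.

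I'll send the routine results on Tuesday and make no screen-negative calls before Wednesday's reading.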